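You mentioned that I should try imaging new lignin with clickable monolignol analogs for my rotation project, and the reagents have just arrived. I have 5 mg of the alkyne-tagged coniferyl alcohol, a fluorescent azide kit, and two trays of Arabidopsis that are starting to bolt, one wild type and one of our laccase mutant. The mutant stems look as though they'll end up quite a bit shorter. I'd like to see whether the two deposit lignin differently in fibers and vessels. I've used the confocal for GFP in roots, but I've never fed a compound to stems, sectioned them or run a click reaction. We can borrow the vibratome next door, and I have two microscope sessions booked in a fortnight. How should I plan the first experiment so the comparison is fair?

Compare stems at the same developmental stage and relative position, and feed equal-length pieces so that height and leaf area don't determine the dose. Use the first week for a wild-type pilot.

1. Tag each plant's bolting date now. Aim for five or six plants per genotype, matched by days since bolting, and sample at the base and halfway up.

2. Dissolve the analog in dry DMSO at 10 mM and freeze aliquots in the dark. Your 5 mg is plenty.

3. Cut 2 cm pieces under water and stand them, base down, in about 200 µL of half-strength MS with 20 µM analog. Compare three hours with overnight in the pilot.

4. Embed in 5 to 7% agarose and cut 80 to 100 µm sections, always about 5 mm above the fed end. Practice first, as stems tend to pull out unless blotted dry.

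5. Wash, then click for 30 to 60 minutes in the dark following the kit, using fresh ascorbate. Wash with buffer, 70% ethanol and buffer again to remove unbound material.

6. Include controls without analog for both genotypes, taken through the full click reaction, to establish background.

7. Use the first confocal session to set unsaturated exposures, collecting lignin autofluorescence with 405 nm excitation and the dye sequentially. In the second, image both genotypes, processed together, at fixed settings.

8. Measure wall intensity separately in vessels and interfascicular fibers on coded images, treating each plant as one replicate. The fiber to vessel ratio helps allow for uneven delivery.

Some laccase mutants have collapsed vessels, which could restrict feeding. I'd therefore also incubate fresh sections directly in analog for one to three hours, which is your fallback if stem labeling is patchy.

Stain neighboring sections with phloroglucinol-HCl too. The analog shows where walls can incorporate supplied monolignol, while the stain shows the lignin already deposited.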